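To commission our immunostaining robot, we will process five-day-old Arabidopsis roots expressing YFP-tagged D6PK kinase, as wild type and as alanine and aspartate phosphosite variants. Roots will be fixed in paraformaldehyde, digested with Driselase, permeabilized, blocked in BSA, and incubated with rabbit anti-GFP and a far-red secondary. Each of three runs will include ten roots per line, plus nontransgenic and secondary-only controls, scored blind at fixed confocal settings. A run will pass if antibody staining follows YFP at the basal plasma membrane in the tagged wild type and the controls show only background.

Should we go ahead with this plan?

The step I would question most is whether D6PK stays at the basal membrane during processing. It is a peripheral membrane protein that cycles quickly, so slow fixation or harsh permeabilization could displace it and make a working robot look faulty. However, five-day-old roots are thin, paraformaldehyde reaches them quickly, and crosslinking comes before digestion and permeabilization. I would expect enough polar signal to survive, though perhaps with less contrast than in living roots.

The design would also reveal that problem if it arose. YFP generally remains fluorescent after paraformaldehyde fixation, so each root carries its own record of where the antigen is. Basal YFP without far-red staining would point to digestion, reagent delivery or the antibodies, whereas loss of basal signal in both channels would point to sample preservation. Uneven Driselase digestion, probably the likeliest practical fault, would show as unstained cells that still contain YFP, and thirty wild-type roots across three runs should expose any serious inconsistency.

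The phosphosite variants might localize differently, but that cannot distort the verdict, which rests on the tagged wild type and the controls. Nor should the substitutions affect detection, since the antibody binds the tag, and YFP is so similar to GFP that rabbit anti-GFP antibodies ordinarily recognize both. A false pass also seems unlikely. YFP contributes essentially nothing under far-red excitation, the secondary-only roots would reveal any bleed-through or secondary binding, and the nontransgenic roots cover autofluorescence and off-target binding by the primary.

Yes, go ahead as written. The pass criterion tests what the robot has to do, and the existing channels and controls should be enough to diagnose a failed run.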